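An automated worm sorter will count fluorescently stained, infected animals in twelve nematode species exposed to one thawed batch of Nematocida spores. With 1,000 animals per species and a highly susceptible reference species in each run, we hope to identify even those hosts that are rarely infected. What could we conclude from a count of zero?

Assume independent infections with probability p. Zero among n animals has probability (1 − p)ⁿ; setting this to 0.05 gives p ≈ 3/n, here 0.3%.

However, p belongs to that inoculum, however many worms you sort. N. ausubeli frozen for a month at −80°C can miss barely susceptible Oscheius tipulae while infecting essentially all Caenorhabditis elegans. Your reference species could conceal a similar loss.

Therefore, feed the sorter animals exposed to freshly purified spores, include your least susceptible known host, and accept zeros only when that control shows infection.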